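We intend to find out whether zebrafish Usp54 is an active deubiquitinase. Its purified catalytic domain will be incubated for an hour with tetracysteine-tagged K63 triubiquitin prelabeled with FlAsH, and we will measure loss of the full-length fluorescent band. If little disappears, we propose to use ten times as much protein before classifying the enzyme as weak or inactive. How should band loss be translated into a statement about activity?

Well below substrate saturation, the intact fraction after time t is F = exp(−kEt), where E is enzyme concentration and k is catalytic efficiency on native chains. Let tagging multiply that efficiency by a, and dye labeling by a further factor b. The fluorescent band then gives −ln(F)/t = abkE.

Low k and low b are thus indistinguishable, and multiplying E by ten does nothing to separate them. For the USP54 catalytic domain, FlAsH labeling of K63 triubiquitin does push b below one. The zebrafish protein may or may not share that sensitivity, so we need its own factors.

Three parallel time courses supply them. Start with 300 nM enzyme and 3 µM chains in a shared buffer, and detect everything with Coomassie. Native chains show activity directly. The tag-only rate divided by the native rate gives a, and the labeled rate divided by the tag-only rate gives b.

If both are near one, keep FlAsH. Otherwise, couple TAMRA–maleimide to a single C-terminal cysteine on the proximal ubiquitin, purify, and retest. We will classify zebrafish Usp54 from the native reaction, raising E if that too is slow.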